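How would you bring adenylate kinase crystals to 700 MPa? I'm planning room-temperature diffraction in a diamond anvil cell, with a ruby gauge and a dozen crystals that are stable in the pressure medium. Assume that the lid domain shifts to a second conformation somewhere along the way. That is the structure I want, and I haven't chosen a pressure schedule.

Best answer: The awkward part is asking molecules to rearrange while they remain packed in a crystal. Collective rearrangement is probably slow, and pressure that outruns it can leave unlike conformers side by side, with too little long-range order to diffract. If your lids move piecemeal, you could mistake the transition for the crystal's pressure limit and miss the very state you want.

Crystals of the GTPase Ras fail when taken continuously past 300 MPa, yet give structures at 500 MPa and beyond after a night near 200 MPa. Whether your kinase behaves likewise is only a suspicion, so test an overnight pause well below its transition.

Sacrifice one crystal, following resolution and unit-cell volume until diffraction fails. Don't borrow a threshold from solution work, since packing shifts it. Take a fresh crystal to roughly two-thirds of the failure pressure, a starting guess, checking that volume still falls linearly there. Wait 12–16 hours, recheck the pressure, and step up to 700 MPa. If the pause helps, diffraction should survive beyond the earlier limit. Otherwise vary its length or pressure, though waiting is unlikely to help if the shifted lid cannot fit the lattice.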